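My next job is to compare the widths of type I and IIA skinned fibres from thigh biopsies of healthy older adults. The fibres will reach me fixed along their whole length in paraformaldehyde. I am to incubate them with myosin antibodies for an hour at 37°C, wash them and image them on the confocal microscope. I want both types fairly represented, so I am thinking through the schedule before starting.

Seeing IIA fibres and 37°C together makes me think of mechanics experiments. There, fast fibres can deteriorate during warm contractions, and I would use glutaraldehyde-fixed ends, an initial activation at 15°C and tiny movements to get roughly three minutes of recording.

These specimens, though, are already cross-linked from end to end. They cannot contract, and I have no force to preserve, so the warm hour is simply a staining step. I will incubate at 37°C as scheduled, then image the fibres and compare widths in the ordinary way.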